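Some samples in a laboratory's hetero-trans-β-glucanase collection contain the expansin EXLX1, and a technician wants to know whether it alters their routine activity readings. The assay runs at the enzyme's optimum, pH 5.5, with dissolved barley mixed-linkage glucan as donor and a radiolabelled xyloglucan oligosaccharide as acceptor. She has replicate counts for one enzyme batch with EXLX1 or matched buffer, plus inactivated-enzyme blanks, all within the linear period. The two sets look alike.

Counts equal background plus a term proportional to rate and time. With equal incubation times, the rate ratio is therefore R = (mean counts with EXLX1 − blank)/(mean counts without − blank).

Several pH values are needed when asking whether expansin makes insoluble cellulose more accessible, because that benefit can disappear at the enzyme's optimum. Here the donor is dissolved, so there is no cellulose accessibility effect to conceal. The ordinary comparison at 5.5 answers her question. She should calculate R with its confidence interval and, if it lies tightly around 1, use the readings as they stand.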